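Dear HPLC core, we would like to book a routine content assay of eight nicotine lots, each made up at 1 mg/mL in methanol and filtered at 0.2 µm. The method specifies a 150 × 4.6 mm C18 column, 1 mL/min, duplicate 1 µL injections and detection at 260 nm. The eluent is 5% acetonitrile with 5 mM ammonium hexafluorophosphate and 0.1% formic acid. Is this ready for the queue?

Dear colleagues, one pairing caught my eye: there is little of the reagent that holds the analyte back, and the diluent is much stronger than the eluent. In such methods the usual allowances for injection volume can be too generous, perhaps because the sample briefly upsets its own surroundings, though that is unproven.

With your 5 mM salt, just 1 µL of methanolic nicotine, less than a thousandth of the void volume, can produce misshapen peaks that differ between injections. Integration would be harder to trust, and a sound lot might be queried.

Please revise the method before we queue it. Raise the hexafluorophosphate to 20 mM in the aqueous component, allowing time for a retention factor near 6, and preferably make up the lots in mobile phase. If the salt and diluent are both fixed, specify 0.5 µL. We'll then overlay six injections under your final conditions and compare shoulders, widths and tailing as well as areas.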